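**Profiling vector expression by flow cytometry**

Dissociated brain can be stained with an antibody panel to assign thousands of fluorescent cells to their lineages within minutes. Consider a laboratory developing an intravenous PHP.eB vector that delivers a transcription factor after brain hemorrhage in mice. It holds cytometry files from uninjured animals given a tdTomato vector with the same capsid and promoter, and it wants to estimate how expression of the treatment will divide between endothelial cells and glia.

The mix of fluorescent cells reflects the cargo and the state of the tissue as well as the capsid and promoter. Injury and cargo can both alter the endothelium that PHP.eB crosses, so a reporter may misstate a lineage's share more than tenfold. Few constructs have been examined, and each needs its own measurement. The laboratory should therefore give its actual therapeutic vector to mice with hemorrhage, at the intended dose, route and time, beside injured and healthy reporter controls. It should profile early and endpoint samples, checking sorted lineages for cargo RNA even when they appear unlabeled.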